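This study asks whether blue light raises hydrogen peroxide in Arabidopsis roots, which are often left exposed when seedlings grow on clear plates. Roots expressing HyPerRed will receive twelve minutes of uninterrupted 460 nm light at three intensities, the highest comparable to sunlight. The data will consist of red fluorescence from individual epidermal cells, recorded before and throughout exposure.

Because blue-light bleaching can outweigh peroxide-driven brightening, we anticipate raw traces that hold for roughly two minutes and then decline, fastest under the strongest light, even if peroxide rises. That timing is unconfirmed in roots and will be measured.

Roots expressing peroxide-insensitive C199S will therefore be imaged identically at every intensity. After normalizing each cell to its pre-light value, we will divide each sensor value by the C199S mean for the same time and intensity. Assuming equal bleaching, a ratio above 1, meaning that the sensor faded less, will indicate increased peroxide.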